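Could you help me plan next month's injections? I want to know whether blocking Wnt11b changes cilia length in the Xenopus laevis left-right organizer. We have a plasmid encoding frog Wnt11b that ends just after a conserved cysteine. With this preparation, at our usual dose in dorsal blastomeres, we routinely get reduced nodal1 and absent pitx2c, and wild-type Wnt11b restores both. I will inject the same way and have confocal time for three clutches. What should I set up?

Go ahead with the plasmid you have. The endpoint of a truncated Wnt becomes a concern when you copy it into another ortholog, because equivalent cuts can give inhibitors of quite different strength. That would call for several nearby truncations, compared by protein abundance and phenotype. Your construct already gives inhibition that can be rescued, in the same species, at the same dose and by the same route, so there is no endpoint to choose.

Split each clutch into uninjected, empty-vector, inhibitor and rescue groups. Keep total DNA equal among the injected groups, and include a lineage tracer to identify correctly targeted embryos. Stay with plasmid, since its later, lower expression helps preserve the organizer.

Fix at about stage 17, dissect the gastrocoel roof plates and stain for acetylated tubulin. Measure cilia in the targeted region with the group labels hidden. Average the lengths within each embryo, then compare treatments while accounting for clutch. Raise some siblings for your usual pitx2c stain to confirm that each day's injections worked.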